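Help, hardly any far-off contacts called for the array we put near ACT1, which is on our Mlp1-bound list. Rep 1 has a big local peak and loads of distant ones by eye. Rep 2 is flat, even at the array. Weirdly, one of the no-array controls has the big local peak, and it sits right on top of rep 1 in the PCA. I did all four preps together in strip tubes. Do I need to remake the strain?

No, keep the strain. This looks very much like rep 2 was swapped with that no-array control. A strain without an array should have no peak there, and the control clustering with rep 1 is just what a swap predicts. It also explains the missing calls, since real signal in the control group cancels the enrichment and inflates the variance.

1. Check identity in the raw FASTQs. Count reads matching LacO, the array's marker or backbone, and the integration junctions in all four samples, since a standard yeast alignment will miss much of this. A swap puts array-specific reads in rep 1 and the odd control, with essentially none in rep 2. Rep 2 should also cluster with the clean control.
2. Compare the index assignments with your sample sheet and tube order. A reversed strip is easy to miss and would exchange the other pair too, so verify all four. Junction PCR on leftover genomic DNA can show where the mix-up happened.
3. If the reads confirm it, relabel, record the evidence and rerun the calling. Don't relabel on the PCA alone. Then check that the distant peaks appear in both true replicates and neither control, because some seen by eye will just be accessible chromatin.

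If rep 2 and the odd control both contain array reads, suspect carryover between tubes or a mixed culture, possibly with a failed induction or pulldown in rep 2. In that case, or if identity stays unclear, repeat the preps from freshly streaked, PCR-verified colonies. Only consider rebuilding if the frozen stock itself has lost the array, which rep 1 argues strongly against.

Next time, mark one end of the strip, leave gaps between samples, and run a quick qPCR for enrichment beside the array before making libraries. A third replicate is also worth adding, as it will help you call weaker contacts and independently back up the relabeling.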